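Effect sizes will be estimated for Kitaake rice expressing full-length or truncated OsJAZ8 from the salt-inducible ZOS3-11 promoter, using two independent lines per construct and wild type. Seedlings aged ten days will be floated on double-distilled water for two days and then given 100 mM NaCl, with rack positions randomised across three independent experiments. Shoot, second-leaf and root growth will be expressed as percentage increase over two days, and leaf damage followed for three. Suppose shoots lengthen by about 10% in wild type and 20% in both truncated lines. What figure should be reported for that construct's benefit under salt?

A ten-day-old seedling moved to distilled water loses its external nutrients and experiences some handling stress. Over the next two days, the brief jasmonate response to handling should subside, while remaining seed reserves and stored nutrients support growth. Starvation would undermine the comparison if it stopped elongation or affected one genotype much more, but all receive the same short treatment and the shoots are still growing when measured.

On meeting 100 mM NaCl, the roots experience osmotic stress within minutes, and sodium accumulates over hours to days. The promoter should respond early in that period, allowing truncated JAZ8 to dampen jasmonate signalling for most of the measurement. The seedling is therefore in the intended state, although two days captures only its early response.

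Transformation or leaky expression could also alter growth before salt arrives. Expressing growth relative to starting length largely accounts for size differences, and agreement between two independent lines argues against an insertion effect. To explain the whole result, leakiness would have to roughly double relative elongation regardless of salt, which is unlikely with an inducible promoter. A parallel water-only group would be needed to call the effect strictly salt-specific, but the comparison under salt stands without it.

The figure to report is about 10 percentage points more shoot elongation over two days in 100 mM NaCl, 20% against 10%, or roughly twice the wild-type relative growth. It should be given for each line with its interval across the three experiments, with leaf damage reported separately.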